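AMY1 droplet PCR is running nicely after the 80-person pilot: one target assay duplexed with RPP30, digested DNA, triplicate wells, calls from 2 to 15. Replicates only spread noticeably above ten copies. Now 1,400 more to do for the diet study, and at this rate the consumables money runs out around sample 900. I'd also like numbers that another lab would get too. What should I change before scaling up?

Drop the routine triplicates. Run one well per person and repeat only the high or ambiguous calls. Your budget covers about 2,700 wells, so 1,400 singles, two extra wells for a quarter of the samples, and controls should fit at roughly 2,300. Check first by calling each pilot well separately and seeing how often it matches the triplicate result.

- Fix the repeat rules in advance. Reasonable starting points are estimates above ten copies, values more than 0.3 from an integer, or fewer than 10,000 droplets on a QX system. Merge the replicate wells for the final estimate.
- Tune the DNA input. Some spread above ten copies is expected, because ten versus eleven is only a 10% difference, but AMY1 also approaches saturation while RPP30 remains sparse. About 10 to 20 ng per 20 µL reaction is a sensible range. Reduce it for repeats with few AMY1-negative droplets.
- Put the same low, middle and high copy controls on every plate, plus a no-template well. Use Coriell DNAs with published AMY1 values, ideally supported by fibre-FISH or sequencing depth, so another lab can buy identical material.
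- Keep the digestion and thresholding consistent. Incomplete digestion leaves tandem copies in one droplet and undercounts them. Buy single reagent lots if possible, and randomise diet groups across plates.

Before scaling up, test about 20 pilot samples against a second reference gene, and send the same blinded set to another lab. Tight replicates show precision, but these comparisons can reveal bias. If high calls run consistently low, check digestion and loading before applying any correction.

Also run the 80 pilot DNAs once with a second AMY1 assay at non-overlapping sites. A variant under a primer can hide one copy, giving a clean integer that is one too low in any lab using those primers. This may be rare with your assay, and if the two agree, one is enough. If either repeatedly reads one lower in some people, investigate its binding sites and scale up with the other. Without this check, report the calls as copies detected by a single assay.

A useful free check is that diploid AMY1 totals are mostly even numbers, so your unrounded values should cluster accordingly, although real odd totals occur. Use those unrounded values in the diet analysis and report the methods following the digital MIQE guidelines. If money still gets tight, skip repeats for clean high-copy wells, since a one-copy error there matters little in a continuous analysis.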